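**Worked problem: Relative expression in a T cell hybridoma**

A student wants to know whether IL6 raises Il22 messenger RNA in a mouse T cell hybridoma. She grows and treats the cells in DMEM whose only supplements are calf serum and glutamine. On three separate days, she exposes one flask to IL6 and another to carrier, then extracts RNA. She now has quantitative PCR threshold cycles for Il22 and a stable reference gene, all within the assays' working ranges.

Compare each treated flask directly with its same-day carrier control. Calculate ΔCt = Ct(Il22) − Ct(reference), then ΔΔCt = ΔCt(IL6) − ΔCt(carrier). With amplification efficiencies near 100%, fold induction is 2^(−ΔΔCt). Summarize the replicates on the ΔΔCt scale.

Had the cells been sustained with IL7, this ratio could include cooperation between the two cytokines, which a carrier control cannot reveal. She would then wash them and stimulate with and without IL7, monitoring viability. Her hybridoma grows with no added IL7, however, so the standard calculation answers her question.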